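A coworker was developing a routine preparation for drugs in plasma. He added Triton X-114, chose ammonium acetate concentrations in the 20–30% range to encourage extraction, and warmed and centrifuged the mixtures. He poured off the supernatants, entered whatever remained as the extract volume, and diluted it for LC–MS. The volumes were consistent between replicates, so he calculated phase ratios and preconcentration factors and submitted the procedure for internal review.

The step to revise is the pour. With this much salt, the surfactant-rich phase can be suspended between an upper and a lower aqueous layer. Pouring removes only the upper one, so what he called extract may be partly salt solution. That would enlarge the recorded volume, dilute the drugs, and carry extra salt to the instrument. Consistency offers no protection, because each tube can retain a similar amount.

He should repeat the preparation as follows.

1. Make a pilot plasma tube at every salt concentration. After centrifugation, count its layers and note where the viscous phase lies.
2. Pour the top aqueous layer into a separate vessel and record its volume as Vupper.
3. Where there were three layers, insert a microsyringe until it reaches the base of the tube. Draw off the bottom aqueous layer slowly and record it as Vlower. This is the essential addition to his procedure.
4. Centrifuge the retained phase once more to check for leftover water.
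5. Measure the surfactant volume, Vs, and only afterward dilute it with a solvent such as ethanol.
6. Calculate the phase ratio as Vs/(Vupper + Vlower) and the theoretical preconcentration as Vsample/Vs. State whether Vsample is the plasma or the entire mixture, and allow for the later dilution.
7. Analyze the removed liquids to see whether drug was lost with them.

If a lower layer was present, his original phase ratios were too high, and his preconcentration factors were too low by a factor of 1 + Vlower/Vs. He must measure Vlower himself, as no dependable typical value is available.

He could also test 10% salt, which may give adequate recovery with the surfactant at the bottom and no need for a syringe. These layer positions rest on experience with just one plasma system, so any change of salt, surfactant, matrix, pH, or temperature calls for a new pilot tube.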